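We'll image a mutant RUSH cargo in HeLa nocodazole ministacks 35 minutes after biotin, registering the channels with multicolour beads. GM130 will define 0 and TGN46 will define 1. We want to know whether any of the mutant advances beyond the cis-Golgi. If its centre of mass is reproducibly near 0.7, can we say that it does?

Chromatic shift is the obvious concern, but your bead registration covers it.

You are also describing a possibly mixed population with one number, and separate pools can yield an average where little material lies. At this time, cargo divided between the cis face and the trans-Golgi network can masquerade as trans-cisternal cargo. The evidence varies among labs, so you would need to check that before naming an exit compartment.

Your question, though, is only whether any cargo advances. An average cannot reach 0.7 unless some molecules lie at least that far along, and a lingering cis pool only makes you understate their progress. Keep the 35-minute measurement as planned, and if it reads 0.7, report that the mutant progresses beyond the cis-Golgi.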